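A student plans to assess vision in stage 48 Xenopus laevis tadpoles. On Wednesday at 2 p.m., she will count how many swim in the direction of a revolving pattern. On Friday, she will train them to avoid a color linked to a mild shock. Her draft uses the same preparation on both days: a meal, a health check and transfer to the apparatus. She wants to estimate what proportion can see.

**1. What should she change before Wednesday?**

She should end the last meal at 2 p.m. on Tuesday, move every group into clean medium to remove suspended food, and give nothing until testing ends. Satiated tadpoles often stop swimming, which leaves no direction to record. The 24 hours comes from practical experience, so she should first confirm on a few animals that it leaves them active and healthy.

**2. Suppose only half her animals were scorable, and eight in ten of those followed. What would she observe?**

The observed fraction is the scorable fraction multiplied by the fraction of those that follow, so 0.5 × 0.8 = 0.4. Blind tadpoles circling at random could score as well. Discarding the unscorable animals would cost half her sample.

**3. Should Friday's preparation change too?**

It should still include the meal, because hunger prevents avoidance learning. She should resume feeding as soon as Wednesday's test ends, feed again just before training, and leave food in the arenas throughout.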